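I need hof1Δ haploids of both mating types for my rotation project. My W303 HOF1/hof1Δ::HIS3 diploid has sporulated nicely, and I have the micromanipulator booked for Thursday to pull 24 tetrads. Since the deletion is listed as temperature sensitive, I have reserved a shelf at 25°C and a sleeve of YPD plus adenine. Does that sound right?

Rich plates at 25°C are the standard choice for temperature-sensitive strains, but W303 hof1Δ spores die on them, even with adenine. The permissive temperature depends on the medium, and most of these spores will grow at 25°C on synthetic glucose.

On Thursday, dissect straight onto nonselective synthetic complete glucose plates, checking that the supplements include adenine, tryptophan, leucine, histidine and uracil. Give them roughly four to seven days at 25°C, and expect small mutant colonies. Patch, score, mate and grow stocks on synthetic medium too, because YPD also harms established mutants.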